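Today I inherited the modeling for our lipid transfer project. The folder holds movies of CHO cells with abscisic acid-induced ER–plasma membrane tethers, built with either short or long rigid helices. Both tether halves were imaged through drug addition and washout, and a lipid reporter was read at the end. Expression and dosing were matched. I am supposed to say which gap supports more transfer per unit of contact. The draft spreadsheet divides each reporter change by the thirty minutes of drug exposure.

What I need in the denominator is how much contact each cell actually experienced. Equal drug exposure does not give me that. My first instinct is that the short tether holds longer through higher local concentration, but that is backwards. Long rigid spacers give earlier, larger contacts that fade more slowly and retain a higher plateau. All of those raise cumulative contact, so the spreadsheet could make the wide gap look efficient merely because it had more area for longer.

I will segment the plasma membrane half and calculate area fraction, A, without peak normalization. I will fit the rise with A₀ + ΔA(1 − exp(−k_on·t)) and washout with P + (A_peak − P)exp(−k_off·t), keeping P adjustable. Then I will integrate A(t) − A₀ from drug addition to the reporter reading and use that as the denominator. Washout takes on the order of hours, so the tail could dominate.

I have no dependable correction factor for length, so each construct gets its own fits. The resulting ratio is only an apparent efficiency, since lipid metabolism also affects the reporter.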